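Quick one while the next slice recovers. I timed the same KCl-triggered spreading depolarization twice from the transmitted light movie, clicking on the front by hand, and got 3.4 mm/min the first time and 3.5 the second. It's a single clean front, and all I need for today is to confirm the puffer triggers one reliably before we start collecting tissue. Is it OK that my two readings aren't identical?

Yes, that's fine. The readings differ by about 3%, which is what you'd expect from clicking by hand on a slightly fuzzy front, and both are typical speeds for spreading depolarization in slices. Write down about 3.5 mm/min and carry on.

For today, what counts is whether the same puff gives a propagating front in the next few slices. If it does, note the pressure, duration and pipette position, and you're ready to collect.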